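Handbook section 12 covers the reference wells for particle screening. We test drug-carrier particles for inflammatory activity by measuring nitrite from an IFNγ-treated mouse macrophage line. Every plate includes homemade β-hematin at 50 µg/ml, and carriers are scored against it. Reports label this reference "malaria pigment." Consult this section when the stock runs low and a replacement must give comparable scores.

Accept only lots with parasite-sized crystals.

1. Acidify dropwise with stirring, then anneal unstirred at 70°C. Looser conditions favor aggregated nanocrystals, which can roughly triple IFNγ-induced nitrite instead of doubling it, making carriers look milder.
2. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy and sharp powder diffraction peaks, since infrared cannot distinguish sizes. Remake failures.
3. Assay old and new lots together, since those magnitudes come from one cell line.
4. Label the reference "synthetic." Claim equivalence to natural pigment only after a heme-matched comparison, because natural material may be stronger.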